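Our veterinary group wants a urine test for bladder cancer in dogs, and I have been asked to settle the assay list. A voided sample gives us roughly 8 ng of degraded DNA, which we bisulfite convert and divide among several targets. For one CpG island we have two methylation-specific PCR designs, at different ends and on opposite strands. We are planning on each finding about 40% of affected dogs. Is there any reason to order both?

My instinct is to order one, since methylation usually covers a whole island. But I need to think about what reaches the tube. A fraction of 8 ng holds only hundreds of copies, and few may come from tumor. Fragmentation separates the two ends, and conversion makes the strands separate templates. One assay can therefore receive a methylated molecule when the other gets none, so they may find quite different dogs.

I will start from independence. For detection rates a and b, either assay is positive at U = a + b − ab, here 0.64. Dogs that shed heavily will tend to be positive on both, so I keep about 70% of the gain over the better rate M. That gives M + 0.7(U − M), or about 57%, against 40% alone. Unaffected dogs need the same calculation, because false positives accumulate too.

The 0.7 rests on thin human evidence. I will pilot both assays on real canine urine, accept either as a positive for the island, and keep both if the extra detections justify the false alarms.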